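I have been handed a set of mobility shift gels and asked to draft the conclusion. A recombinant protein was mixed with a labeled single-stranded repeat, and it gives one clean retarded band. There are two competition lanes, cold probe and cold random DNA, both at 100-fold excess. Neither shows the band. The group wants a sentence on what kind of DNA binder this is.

Ordinarily I would see random DNA competing and write "nonspecific," but that confuses quantity with affinity. When protein is limiting and probe is saturating, the surviving signal is roughly 1/(1 + x/r), with x the fold excess and r the competitor's dissociation constant (Kd) over the probe's. Putting in x = 100 and r = 10 leaves one eleventh. I could easily overlook a band that faint.

Nor can these lanes tell me about DNA that was never added. The complementary strand might bind far better, and no amount of titrating random competitor would reveal it.

So I need direct binding curves for both separate strands, the duplex and scrambles matched in length and composition. I'll request surface plasmon resonance with equal, low DNA loading, include a tag-only control, and compare apparent Kd values as ratios. I'll vary repeat number at fixed length too, since one copy may bind poorly.

I don't know how often such gels hide selectivity. For today, my sentence is that the protein binds DNA, including excess unrelated DNA, and its preference is unresolved.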